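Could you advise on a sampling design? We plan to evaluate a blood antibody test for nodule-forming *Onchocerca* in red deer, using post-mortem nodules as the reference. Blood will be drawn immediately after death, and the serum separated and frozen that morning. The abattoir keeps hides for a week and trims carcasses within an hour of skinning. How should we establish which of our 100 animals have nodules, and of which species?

Degraded serum is what most people would fear, but your prompt collection and freezing should take care of it.

Think instead about the specimen being split into two pieces, one of which soon becomes unavailable. When targets differ in what they are attached to, the convenient piece holds a biased selection. Cell biologists run into this when they centrifuge detergent-free tissue extracts and throw out the debris. Proteins bound to membranes go out with it, and appear scarce although the tissue had plenty.

Your stored hides would be that cleared extract, with the carcasses as the debris. If you relied on them, some infected deer would enter your negative group. Correct antibody results would then be scored as false positives, and you might reject a useful test for poor specificity.

In red deer, skinning separates the two nodule formers. *O. jakutensis* comes off on the hide, while *O. flexuosa* stays mainly in the fascia of the back muscles. A clean hide cannot show that an animal lacks *O. flexuosa*, so you need someone there during that first hour.

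Tag serum, hide and carcass together. Before trimming, search the carcass fascia from shoulder blades to sacrum, and the thighs. Search the inner hide too, particularly the lower back and thighs. Identify worms from each surface by morphology and nd5 or cox1, since position alone is unreliable. Call a deer nodule-negative only when both surfaces have been examined and found clear.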